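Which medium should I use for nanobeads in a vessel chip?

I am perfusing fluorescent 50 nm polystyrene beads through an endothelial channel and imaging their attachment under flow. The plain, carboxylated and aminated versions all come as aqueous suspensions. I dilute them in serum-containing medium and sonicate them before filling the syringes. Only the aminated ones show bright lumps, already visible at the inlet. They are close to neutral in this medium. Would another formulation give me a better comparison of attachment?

The particle sizes entering a channel reflect how the suspension was mixed as well as what it was mixed into. In medium with serum, sonication can drive aminated polystyrene into clumps while leaving plain and carboxylated beads well dispersed. Simply vortexed, the same beads can be mainly single to begin with, even near zero zeta potential. Changing medium now could leave the real cause in place, and clumps can travel and attach differently from single beads.

Begin off the chip by running dynamic light scattering on each stock in water. If the polydispersity index is less than about 0.08, little needs dispersing. An already aggregated stock, like a dry powder, may still need sonication.

Next comes the decisive test. Dilute each stock into your current perfusion medium and take two aliquots. Give one your normal sonication and the other nothing but a vortex. Measure them without delay, including a bead-free blank because serum also scatters. When the sonicated aliquot alone turns broad or develops larger peaks, leave out sonication and keep your medium. When both are bad, it is time to investigate formulation, concentration and stock quality.

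Settle on the mildest mixing that repeatably produces a single main peak close to the bead diameter, with an index no higher than about 0.2. Try vortexing first for the aminated type. Different handling is fine if it puts comparable dispersions in all three syringes.

Then check by electron microscopy for mostly lone beads, with only a few doublets or triplets. Ordinary fluorescence imaging cannot resolve these, and scattering overweights clusters because it grows approximately with diameter to the sixth power.

Finally, fill the aminated syringe with a suspension made just beforehand, and remeasure each suspension after the full run. Even vortexed aminated beads can cluster over hours, which could affect your later images.

The evidence covers very few conditions and does not explain the mechanism, so rely on the paired aliquots for your own setup and repeat them when it changes.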